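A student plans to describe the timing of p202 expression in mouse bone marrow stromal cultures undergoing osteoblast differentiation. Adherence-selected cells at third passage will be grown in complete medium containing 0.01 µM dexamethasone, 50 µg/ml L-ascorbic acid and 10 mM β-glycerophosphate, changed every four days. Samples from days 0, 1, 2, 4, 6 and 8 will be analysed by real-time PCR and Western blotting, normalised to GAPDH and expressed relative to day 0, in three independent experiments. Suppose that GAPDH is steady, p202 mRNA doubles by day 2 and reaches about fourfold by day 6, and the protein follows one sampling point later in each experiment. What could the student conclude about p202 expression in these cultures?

She could conclude that p202 expression rises early in these cultures under osteogenic conditions. Its mRNA doubles by day 2 and reaches about four times the starting level by day 6, with the protein following at about days 4 and 8.

Steady GAPDH means that the rise is not produced by a falling reference signal. Two different assays agree, the sequence recurs in three independent experiments, and transcript rising before protein is the expected order. The lag is roughly two days, although the sampling intervals cannot define it precisely.

Time in culture or increasing cell density might contribute to the rise, and comparison with day 0 cannot separate these from the supplements. That would matter if she claimed that osteogenic induction caused the increase, which would need parallel cultures without supplements. Her aim, however, is to describe when p202 changes in the differentiating cultures, and the timing is the same whichever influence drives it. Day 0 is the appropriate baseline for that question, so her description stands.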